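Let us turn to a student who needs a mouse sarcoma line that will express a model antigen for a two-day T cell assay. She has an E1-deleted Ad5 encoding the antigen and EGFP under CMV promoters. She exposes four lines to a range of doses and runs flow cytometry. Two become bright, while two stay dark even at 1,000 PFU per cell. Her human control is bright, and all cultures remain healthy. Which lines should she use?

She should use the bright ones. A dark reporter can mislead when you are choosing mouse lines for immune studies with an E1A-intact oncolytic virus, because infection may stall after E1A expression and still provoke a response. Her vector, however, lacks E1, so there is no E1A to look for. She needs transgene expression, and fluorescence is a sensible screen for that. She should pick the lowest dose that labels most cells while preserving viability, confirm that they make the antigen, and proceed with her assay.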